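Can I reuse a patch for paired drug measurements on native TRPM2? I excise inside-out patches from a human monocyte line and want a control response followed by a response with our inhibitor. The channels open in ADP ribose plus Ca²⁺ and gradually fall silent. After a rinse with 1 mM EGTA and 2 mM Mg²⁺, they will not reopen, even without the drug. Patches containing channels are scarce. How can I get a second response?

Most people would blame rundown and add PIP₂. That is worth including, but it will not remove bound Ca²⁺. Inactivated human TRPM2 seems to retain Ca²⁺ even at the roughly 1 nM in your rinse. Aim for low picomolar using 10 mM CDTA, pH 7.1, without Mg²⁺ (a competitor for CDTA) or ADP ribose (which stabilizes inactivation). Evidence is limited, so verify this in your cells with equal-length EGTA and CDTA rinses. Recovery will be partial at best, so run drug-free pairs before attributing a smaller second response to your inhibitor.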